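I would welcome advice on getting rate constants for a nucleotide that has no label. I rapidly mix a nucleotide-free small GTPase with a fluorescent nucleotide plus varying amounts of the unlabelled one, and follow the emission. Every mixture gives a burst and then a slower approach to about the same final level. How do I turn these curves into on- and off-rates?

The natural first try is two competing binding reactions, but that attributes the entire slow phase to competitor release. Some of your protein may instead be slowly emerging from a state that cannot bind.

Record the same preparation with probe alone, for as long as your longest run, and fit one-step binding numerically. If a slow rise remains unexplained, add non-binding ⇌ competent protein, equilibrated before mixing. Then fit all curves together, including that control, with shared constants. If one-step binding describes the control, keep the simpler model.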